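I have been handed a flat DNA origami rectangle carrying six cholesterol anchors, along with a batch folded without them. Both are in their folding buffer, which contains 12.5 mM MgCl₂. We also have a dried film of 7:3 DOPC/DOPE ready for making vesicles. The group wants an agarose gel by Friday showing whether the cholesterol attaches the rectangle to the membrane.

Magnesium can bridge DNA to these lipids and mimic anchoring, so I must remove it from the sample, vesicles, gel and running buffer. Merely adding NaCl is unreliable, because sodium disperses in the wells, where magnesium could restore sticking. I will filter-exchange both batches into 50 mM HEPES, 500 mM NaCl, pH 7.6, make vesicles in that buffer, and run an ice-cooled gel in magnesium-free 0.5× TAE. Results vary between labs, so I will confirm folding by microscopy and check that anchor-free rectangles stay unshifted at the highest lipid concentration.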